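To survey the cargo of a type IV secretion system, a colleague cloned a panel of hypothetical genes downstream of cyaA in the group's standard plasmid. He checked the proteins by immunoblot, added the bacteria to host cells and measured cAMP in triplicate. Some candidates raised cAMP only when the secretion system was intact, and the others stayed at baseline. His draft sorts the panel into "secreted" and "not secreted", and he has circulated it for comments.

The controlled positives can stand, but the second column should read "inconclusive". Every protein was tested with CyaA on its N-terminus. That respects the typical C-terminal signal, yet some substrates are delivered efficiently only in the reverse arrangement. The reporter might hide a signal or interfere with folding or chaperone binding. A blot would reveal none of these problems, and triplicates would share them.

He should complete the survey as follows.

1. Build candidate–CyaA for every unresolved protein, and make both orientations from the outset for new candidates. Retain the promoter and backbone, and allow a stop codon only at the end of the fusion. No protein should stand in for its family, because a shared domain can accompany opposite preferences.
2. Include CyaA alone and a known substrate in its validated orientation. Leave truncations until a working orientation is known.
3. Confirm expression of each fusion, then assay it in the wild type and the secretion mutant.
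4. Derive background from his own uninfected and reporter-only wells, since another laboratory's cutoff belongs to its setup. Check that the known substrate shows secretion dependence in this same assay.
5. Evaluate each orientation by itself, because averaging could bury a real positive. Either fusion supports delivery if it reproducibly exceeds background and clearly drops in the mutant.
6. Write "translocation not detected" only when both fusions are expressed and negative with working controls, and give the orientations and sampling times.

Orientation preference is documented on a narrow base, so he cannot assume how many candidates will be recovered or how large the differences will be. Comparing his pairs will tell him. If a protein works only with C-terminal CyaA, he should also avoid claiming an N-terminal signal, which would require separate mapping.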